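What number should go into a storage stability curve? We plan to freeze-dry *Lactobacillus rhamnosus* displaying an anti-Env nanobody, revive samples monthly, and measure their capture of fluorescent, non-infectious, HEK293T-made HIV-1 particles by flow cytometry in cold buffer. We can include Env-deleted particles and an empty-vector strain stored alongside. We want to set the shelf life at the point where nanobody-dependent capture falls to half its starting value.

Use Env-bearing particles on empty-vector cells as your baseline. Env-deleted particles label roughly three times as many of those cells, so subtracting them understates capture and can distort your shelf life.

Run both stocks on both strains with 50 mM methyl-α-D-mannopyranoside during binding, adding sugar-free tubes initially to check your revived cells. The sugar cuts Env-deleted sticking about four- to sixfold and spares Env-bearing binding to display cells. Env-bearing background doesn't fall, so Env-deleted subtraction would then overstate capture. Each month, plot display minus empty-vector signal, both with Env-bearing particles.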